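Dear student,

Seeing equal virus recovery from coated and bare steel, a hasty reader would declare the coating useless. But during long wet contact, steel alone can remove much of the recoverable virus. Both surfaces may be active, as an inert plastic surface would reveal.

Similarly, an inactivated blocker of synaptic release can slightly reshape a fly neuron, possibly through residual activity. Measured against it, the working blocker seems weaker than it does against flies with neither construct. Each comparator has already travelled some way toward the treatment's result.

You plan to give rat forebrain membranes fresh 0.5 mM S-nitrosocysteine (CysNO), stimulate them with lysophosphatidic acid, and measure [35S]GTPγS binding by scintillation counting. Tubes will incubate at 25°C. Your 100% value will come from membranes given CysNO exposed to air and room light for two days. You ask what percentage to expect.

Your denominator comes from treated material, with nothing untouched to check it against. When that material shares the treatment's action, the effect shrinks, and when it acts more strongly, the effect reverses. Old donor is your steel, or your inactivated blocker. I suspect you could get 100% or well above, even if fresh donor truly inhibits.

My reason is that in brain sections, CysNO aged this way leaves almost no receptor-stimulated binding, probably because of decomposition products. Whether membranes behave alike needs testing. Please set 100% with untreated membranes, subtract each group's own basal binding, and examine old stock separately beside pH-matched vehicle. Then see whether 1 mM reduced glutathione reverses the fresh donor's effect, and whether fresh S-nitrosoglutathione reproduces it.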